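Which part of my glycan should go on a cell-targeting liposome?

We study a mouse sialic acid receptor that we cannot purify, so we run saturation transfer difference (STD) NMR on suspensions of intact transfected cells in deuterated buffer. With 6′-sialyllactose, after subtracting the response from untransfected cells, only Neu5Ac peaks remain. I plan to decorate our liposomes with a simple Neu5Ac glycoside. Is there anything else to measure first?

Yes, test whether that glycoside binds, and test a linkage isomer with it. On cells, as with soluble protein, saturation reaches nonexchangeable ligand protons within about 5 Å of the receptor's protons. Hydroxyl contacts are not seen directly, and the informative galactose protons may be buried in overlap. An apparently silent galactose can provide nearly a third of the contact surface, enough for its removal to make weak binding undetectable.

1. Obtain 2-O-methyl-α-Neu5Ac and 3′-sialyllactose to compare with your 6′-sialyllactose.
2. Run each at the same concentration, starting at 1–2 mM, with 2 s saturation at 285–288 K if the cells tolerate it. Match the cell batch, density and time in the tube, and include untransfected cells for every ligand.
3. Calculate STD = (Ioff − Ion)/Ioff, where Ioff and Ion are the intensities with off- and on-resonance irradiation. Correct for the control cells and label overlapping protons undetermined.
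4. Consider mixing the two isomers so that the parent confirms that the receptor is active. Their Neu5Ac equatorial H3 peaks are distinguishable. If the 3′ isomer is silent, repeat it alone, since the parent may have outcompeted it.
5. Read the results together. When all three bind, Neu5Ac suffices, though affinities may vary. When only the parent binds, you probably need galactose in the α2,6 linkage. When only the isomer fails, a steric clash is likely. When only the glycoside fails, suspect additional contacts available with either linkage.
6. Confirm by competition or an affinity assay. Loss of signal with a folded, site-blocked mutant expressed at a similar surface level would support specificity.

Describe a blank spectrum as no detectable binding at the concentration used, and remember that tight, slowly released ligands need a different assay. Evidence for essential but silent neighbours is too limited to give you odds, so let this comparison decide what goes on your liposomes.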